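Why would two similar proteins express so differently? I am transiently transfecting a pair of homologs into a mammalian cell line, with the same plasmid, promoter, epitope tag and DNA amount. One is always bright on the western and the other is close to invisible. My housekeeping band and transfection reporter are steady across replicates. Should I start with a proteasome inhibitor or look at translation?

Reclone both homologs into a second vector with a different 5′ untranslated region before trying either. Check the stretch between promoter and start codon yourself, because differently named plasmids can share it. Carry over the same tag and Kozak sequence.

Holding the plasmid constant feels like a complete control, but its effect can depend on the insert. It may suppress one homolog enough to produce essentially your entire gap. Housekeeping bands and reporters only check loading and delivery.

Transfect the old and new pairs together, using two or more preps of every plasmid, and verify with a lysate dilution series that all bands can be quantified. Calculate weak/strong from loading-normalized signals for each vector, then repeat.

If that ratio differs reproducibly, relative expression depends on the vector. If it comes close to one, you have no grounds for calling either homolog inherently weak. If it remains low in both, mRNA and degradation experiments are sensible next steps.

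Support for this effect is limited and its mechanism is unsettled, so let your own ratios decide.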